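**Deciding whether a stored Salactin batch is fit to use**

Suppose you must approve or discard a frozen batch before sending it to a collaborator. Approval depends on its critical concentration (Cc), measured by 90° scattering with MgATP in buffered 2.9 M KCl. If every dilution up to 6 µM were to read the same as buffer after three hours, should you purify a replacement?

**What the reading means.** That result would not justify discarding the batch. Salactin that pellets with ATP in 2.9 M KCl can be undetectable by right-angle scattering in the same buffer. The remedy is to run the optical assay in 17.6% PEG 8000, where its Cc lies close to the value from pelleting without PEG. Whether PEG collects filaments that are already there or encourages assembly is unsettled, but the batch decision doesn't depend on that.

**How to retest.**

1. Transfer a thawed aliquot into ATP-free buffer containing 2.9 M KCl. Use a BCA assay for its concentration, since the protein contains no tryptophan.
2. Lay out two identical dilution series, each with several points on either side of 1 µM.
3. Bring the first to 17.6% PEG 8000 and 3 mM MgATP. Set up ADP and no-protein tubes at the same PEG and final KCl concentrations.
4. Keep these at 37 °C for three hours, then record 90° scattering at 315 nm. If the controls climb, look for aggregates or salt crystals before going further.
5. Subtract the blanks and locate the protein concentration at which scattering first increases.
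6. Give the second series 2.5 mM MgATP and no PEG. After three hours at 37 °C, centrifuge at 436,000 × g for 30 minutes at that temperature, and find the concentration above which protein accumulates in the pellet.

**How to judge the batch.** Enter both thresholds on the batch sheet as apparent Cc values. A scattering value around 0.1 µM under the pelleting value is normal and is no sign of freezer damage. If both fall in the neighborhood of 1 µM and the controls stay flat, approve the batch and send the PEG recipe with it.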